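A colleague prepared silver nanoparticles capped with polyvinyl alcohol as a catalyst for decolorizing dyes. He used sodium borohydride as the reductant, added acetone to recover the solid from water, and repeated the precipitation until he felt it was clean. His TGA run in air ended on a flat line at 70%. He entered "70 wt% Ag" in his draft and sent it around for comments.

The run supports only the statement that silver is no more than 70 wt%. Equating residue with metal requires everything else to burn away, and this preparation gives reason to doubt that. The reductant ends up as sodium borate, whose low solubility in aqueous acetone lets it follow the particles through repeated precipitations. Once dehydrated, it sits in the pan without disturbing the plateau. Any such salt would inflate the loading and depress the calculated activity per gram of silver.

The essential revision is an elemental assay. He should digest a known mass in nitric acid, measure silver by atomic absorption, and report that fraction. A match with 70% would support his entry, while a deficit should prompt analysis for sodium and boron.

X-ray diffraction would help identify the salt, although a pattern showing only silver cannot exclude amorphous borate. Further acetone washes would settle nothing. If he wants a cleaner catalyst, he should dialyze it against water and then measure its silver content afresh.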